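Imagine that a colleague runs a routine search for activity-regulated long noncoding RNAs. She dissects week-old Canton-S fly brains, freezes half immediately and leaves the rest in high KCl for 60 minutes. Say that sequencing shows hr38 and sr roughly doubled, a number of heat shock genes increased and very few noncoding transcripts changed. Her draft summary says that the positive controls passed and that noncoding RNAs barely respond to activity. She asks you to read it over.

The harvest is too early to support that conclusion. Doubled markers and a list weighted toward stress genes are what an hour of KCl ordinarily produces in dissected adult brains. With so little induction overall, a shortage of noncoding hits says little about those RNAs. Sixty minutes is a sound choice for optogenetic or thermogenetic stimulation, but potassium needs longer.

She should repeat the treatment for 90 minutes, with 8–10 brains per condition in saline containing 85 mM KCl and 28 mM NaCl. Across the transcriptome, she can expect bigger changes and an induced list nearly three times as long. She also needs brains left in normal saline for those 90 minutes, since her frozen controls cannot reveal what incubation alone does.

Her markers will remain less responsive than in living flies activated by light or heat, which also give a largely different gene list. She should set the draft aside, compare the 90-minute KCl and saline samples, and describe whatever she finds as the response to KCl.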